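On nearly bare agar, thin fungal threads turn yellow as they approach a certain bacterium. Feed the fungus into a thick mat and you can hardly see the response, perhaps because the bacterium's chemical signal now has too many recipients to go round.

In protein identification, each spectrum is awarded to one candidate peptide. Admit many unreliable candidates and some beat the true sequences, so correct identifications fall. Both cases point to crowding around something that cannot stretch.

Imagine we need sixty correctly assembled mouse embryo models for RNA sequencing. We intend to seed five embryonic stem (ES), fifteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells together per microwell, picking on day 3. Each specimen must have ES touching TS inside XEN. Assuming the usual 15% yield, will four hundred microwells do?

That arithmetic assumes that yield survives crowding, although additional claimants reduce what others get. Our signal, or spectrum, is the ES surface, and XEN can take the portion TS needs. We could fall well short of sixty.

The 15% belongs to about five XEN cells. XEN outbinds TS on ES, so ten can close around the cluster and lock TS out, with adhesion preferences unchanged. Some labs find otherwise, so pilot five against ten, keeping the other numbers steady. Stain all three lineages on days 1 and 3, and count structures with both the junction and the common coat. Divide sixty by the better measured yield, then add spare wells for chance variation.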